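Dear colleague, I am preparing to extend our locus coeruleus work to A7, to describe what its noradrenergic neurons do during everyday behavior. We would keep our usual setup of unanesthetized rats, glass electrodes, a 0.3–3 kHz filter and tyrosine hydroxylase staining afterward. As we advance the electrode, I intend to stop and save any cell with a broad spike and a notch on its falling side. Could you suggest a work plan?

The notch in your stopping rule is what catches my eye. Most putative noradrenergic neurons in rat A7 don't have one, so you would drive past them and have no file to return to. Breadth won't rescue you, as their widths overlap those of their neighbors. Look instead for a trough that is late relative to the first phase.

Save every well-isolated cell with some waking baseline. Make peak-up averages under identical filtering, and time two points from onset: the return through baseline after the peak (D2) and the subsequent trough (D3). Expect D3/D2 of about 1.5 from ordinary spikes, and review your landmarks and filter if you get something else.

Ratios over about 1.7 mark candidates, though that dividing line still needs confirming in your hands. Blind to behavior, look for a gap, and check whether the ratio beats D3 at isolating regular, roughly 1 Hz cells in the stained region. Keep D3 if it ties, and use anatomy and firing if neither separates.

Some other neurons share this waveform, so reserve "putative noradrenergic" for candidates lying among tyrosine hydroxylase-positive cells.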